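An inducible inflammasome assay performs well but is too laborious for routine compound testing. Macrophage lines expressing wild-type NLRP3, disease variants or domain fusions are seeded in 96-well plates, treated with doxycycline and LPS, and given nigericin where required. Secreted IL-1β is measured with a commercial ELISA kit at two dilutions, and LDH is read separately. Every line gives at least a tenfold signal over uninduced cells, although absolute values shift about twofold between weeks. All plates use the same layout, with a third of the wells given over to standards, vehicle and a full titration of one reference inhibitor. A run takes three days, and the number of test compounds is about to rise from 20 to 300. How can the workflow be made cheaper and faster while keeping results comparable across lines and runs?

I'd screen all 300 compounds at one concentration in one or two lines, replace the ELISA with a no-wash assay, and save full titrations across the panel for hits. A tenfold window should comfortably support that.

1. Screen in tiers. Start at 10 µM in wild-type cells and one priority variant, with duplicates on separate plates. Take the best 20 to 30 into eight-point curves across all lines. If variant selectivity is the goal, include each relevant variant up front.

2. Trim the controls. Keep eight vehicle and eight fully inhibited wells per plate, leaving 80 for compounds, or four plates per line per replicate. Titrate the reference once per line per run, and put standards only on detection plates. Use uninduced cells as the floor for variants that resist the reference. Fusions that cluster and signal without nigericin can resist MCC950, probably because clustering loosens the closed conformation it binds. If that is your reference and their curves are flat, validate another for those lines, such as 0.5 to 2.5 µM oridonin.

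3. Shrink the readout. HTRF, AlphaLISA or Lumit in 384-well format needs little sample and no washing. Establish one dilution per line with room for the twofold drift. If reagent cost matters more than labor, coat your own ELISA plates with a matched antibody pair.

4. Normalize within each plate. Percent inhibition against that line's own controls absorbs most weekly variation. Require Z′ of about 0.5 or better and a reference IC50 within threefold of its running average. A frozen supernatant pool on each detection plate separates assay drift from cell drift.

5. Move LDH to hit confirmation. Add TNF, viability and an NLRP3 expression check there, since toxicity, blocked priming and interference with doxycycline induction all mimic inhibition. Keep compound timing fixed, adding it before induction for spontaneously active variants.

6. Batch the preparation. Freeze large single-passage cell banks, prepare compound plates in advance, and test adding doxycycline at seeding, which could save a day.

Before switching, run your existing 20 compounds through both workflows on two occasions and confirm that hit calls and potency rankings agree. Freeze leftover supernatants so a failed detection plate doesn't cost another cell run.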